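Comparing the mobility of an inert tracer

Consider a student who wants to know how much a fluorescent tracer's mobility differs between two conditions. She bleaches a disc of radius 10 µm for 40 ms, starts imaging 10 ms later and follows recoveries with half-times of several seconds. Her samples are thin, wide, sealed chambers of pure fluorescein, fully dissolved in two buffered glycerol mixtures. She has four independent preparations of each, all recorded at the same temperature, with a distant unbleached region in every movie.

Recovery curves arise as bleached molecules wander out of the illuminated region and fluorescent ones wander in. When all the molecules share one mobility, the disc radius and a single diffusion coefficient, D, determine the curve.

Interpretation is harder if a few percent move slowly. They remain in the beam, bleach deeply and can lower the fitted D although the majority are unaffected. This may happen with free fluorescent protein in nuclei, where findings differ between laboratories and investigators must check their own residuals. Here, however, the tracer is a pure dye dissolved in a homogeneous liquid, which offers nothing to create a slow population. The bleach and delay also occupy a negligible part of the recovery. The standard one-component analysis is therefore appropriate.

1. Subtract the background from the disc and reference intensities. Divide the first by the second to correct for fading, and scale the pre-bleach ratio to one.

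2. Confirm from the first post-bleach image that the disc has a reasonably sharp edge, and measure its radius, w. Count time from the end of the bleach.

3. Fit the whole recovery by least squares to F(t) = F₀ + (F∞ − F₀) exp(−2τ/t)[I₀(2τ/t) + I₁(2τ/t)]. Here F₀ is the signal just after bleaching, F∞ is the plateau, τ is the diffusion time, and I₀ and I₁ are modified Bessel functions.

4. Calculate D = w²/(4τ). Check the arithmetic against D ≈ 0.224w²/t½, where t½ is the time to half-recovery.

5. Inspect the averaged residuals, as for any fit, and confirm that the plateau is near one. A bleached patch that drifts sideways indicates flow or stage movement, and that recording should be repeated.

6. Average D within each preparation and compare the mixtures, calculating confidence intervals with preparations as the independent units.

The student can report a difference in D as a real difference in tracer mobility. A second component would add parameters with no physical counterpart in these samples.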